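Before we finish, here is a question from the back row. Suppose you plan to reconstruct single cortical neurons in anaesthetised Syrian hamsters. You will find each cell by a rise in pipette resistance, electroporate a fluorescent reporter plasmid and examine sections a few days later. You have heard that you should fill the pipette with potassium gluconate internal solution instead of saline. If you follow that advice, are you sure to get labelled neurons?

No, it is not guaranteed in hamsters, but it is the right starting point. In blind plasmid electroporation in anaesthetised mice, pipettes filled with saline or artificial cerebrospinal fluid detect neurons and fail to label them. Internal solution gives labelled cells. Extracellular solutions do work in tadpoles, so the preparation matters, and you should treat saline as unproven in your animals. Hearing good spikes will not tell you that it supports transfection.

The fill matters most, so write this down. You need 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP, at pH 7.3 and 290 mOsm. Add plasmid at 0.1–0.2 µg/µl and Alexa-594 at 250 µg/ml, and filter at 0.2 µm. Mouse neurons may cope badly with disturbed ion gradients while their membranes are permeable, though conductivity, buffering or nucleotides could be the explanation instead. Keeping every ingredient covers all of these.

Borrow the mouse settings to begin. Take a 3–6 MΩ pipette into the brain at about 150 mbar, drop to about 15 mbar, and search at 2 µm/s. When resistance climbs by 8–10%, stop and release the pressure without sucking. Record for 1–2 minutes. If the contact is silent, inject 2 or 5 ms current pulses, stepping from 10 to 200 nA until spikes confirm a neuron.

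Now deliver negative pulses of 0.5–2 ms at 50 Hz for 0.3–2 s, with the voltage set to pass about 1–1.5 µA. Leave about 200 µm between sites and perfuse after 4–7 days. In mice, on limited experience, these settings label about half of confirmed neurons. Should your sections come out blank, examine the plasmid, tip clogging and delivered current.

So make up the complete internal solution, and use it in every pipette from your first hamster onwards.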